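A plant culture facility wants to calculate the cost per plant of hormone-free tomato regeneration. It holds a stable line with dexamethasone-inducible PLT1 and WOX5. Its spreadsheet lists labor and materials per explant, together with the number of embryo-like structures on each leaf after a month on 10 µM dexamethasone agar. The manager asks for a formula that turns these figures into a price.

These counts come from exposing whole explants to inducer, which starts many structures that stop at the globular stage.

Let N be structures per explant, p the fraction becoming rooted plants, and C the total cost per explant. Each plant costs C/(Np). On this agar p is essentially zero, so even a huge N gives no usable price. It therefore pays to sacrifice N to raise p.

Arrest might reflect competition or excessive transgene expression. Neither is proven, but both suggest limiting induction, and a small local source does give embryos that mature.

Cast 10 µl beads of sterile 1.6% alginate in excess 1% calcium chloride. Give them over an hour in liquid Murashige and Skoog culture medium, then equilibrate with 10 µM dexamethasone added. Start with one on each young leaf's upper side, over agar free of hormones and inducer. Grow cotyledonary embryos on without dexamethasone, budgeting about eleven weeks from induction to shoots.

No measured p exists for beads. Count rooted plants per explant yourself, beside solvent-bead and dexamethasone-agar controls, and divide C by that yield.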